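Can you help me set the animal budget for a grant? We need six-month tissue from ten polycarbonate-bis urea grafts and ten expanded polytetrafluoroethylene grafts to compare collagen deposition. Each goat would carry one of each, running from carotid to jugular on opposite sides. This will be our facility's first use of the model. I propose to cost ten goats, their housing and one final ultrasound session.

Ten goats will supply that tissue only if all reach six months. With this arrangement, some goats develop narrowing in both jugulars and brain swelling in about the first four weeks and must be put down. Each loss removes a six-month specimen of both materials. Outcomes are inconsistent between labs, so fund a check in your first few animals.

Include baseline and weekly Doppler scans of both jugulars, and daily inspection for head swelling, dullness, head pressing, unsteadiness, blindness or seizures. Cover veterinary time to set humane endpoints and urgently review any sign or bilateral narrowing. Allow for examining the brain, veins and junctions after early deaths, and report those grafts too.

If the first goats keep their health and drainage well past a month, continue in pairs. If the problem arises, first try one graft per goat, randomizing material and side and preserving the other jugular, though this isn't yet shown to prevent it. Twenty specimens would take twenty goats before losses. If pairing is indispensable, enroll 10/(1 − p), rounded up, where p is your own loss fraction.

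Request staged funding, with a reserve for the single-graft design and monitoring for every goat.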